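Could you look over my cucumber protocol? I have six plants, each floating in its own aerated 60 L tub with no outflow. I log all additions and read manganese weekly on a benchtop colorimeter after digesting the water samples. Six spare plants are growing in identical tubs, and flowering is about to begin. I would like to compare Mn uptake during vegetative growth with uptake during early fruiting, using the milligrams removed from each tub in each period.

Harvest whole plants at the end of each stage and measure the manganese in them. Take the spares now and the others after early fruiting.

Separate young leaves, mature leaves, stems, roots and fruit, keeping any prunings. Dry, weigh and analyze each fraction, then sum dry mass times Mn concentration. Vegetative uptake is the first harvest's content minus any brought in by the transplants. Fruiting uptake is the increase between harvests.

Your colorimeter shows what left the water, however accurate it is. The portion that never appears in plants ranges from nothing to more than half, and it can change with growth stage. An apparent surge at fruiting could thus be partly a larger loss. The cause is unconfirmed, so neither a standard correction nor assigning the difference to roots is justified.

For each harvested tub, divide plant Mn plus remaining dissolved Mn by total measured input. Do likewise for potassium and magnesium, which should come to 90 to 110%. For weeks without a harvest, label Mn removal as maximum possible uptake.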